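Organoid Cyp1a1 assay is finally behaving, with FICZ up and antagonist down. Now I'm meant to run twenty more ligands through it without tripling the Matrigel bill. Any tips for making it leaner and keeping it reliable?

I'd shrink the domes and screen in two stages, saving full curves for the hits.

1. Move to 5 µL domes in prewarmed 96-well plates with 100 µL medium, a tenth of the matrix in a 50 µL dome. Diluting Matrigel to about 70% with cold medium saves more, but domes get fragile near 50%.
2. Seed roughly 50 to 100 similarly sized fragments per well from one cold, frequently mixed suspension. Fill the outer wells with PBS.
3. Run one pilot plate with FICZ and antagonist to confirm that the response survives miniaturisation.
4. Screen at 0.1, 1 and 10 µM in duplicate, adjusting for known potency. That is 120 wells, or about 0.7 mL Matrigel per run including controls. Repeat on an independent passage.
5. Put matched DMSO, FICZ and FICZ plus antagonist on every plate, and express results relative to FICZ. Keep the matrix lot, organoid age and exposure time fixed.
6. Follow up hits with six to eight concentrations, antagonist and a viability check, since toxicity can resemble weak activity. If your antagonist is CH223191, some true agonists may resist it even in large excess. This varies between systems, so check resistant hits at lower doses, then in AHR knockout cells, before calling them AHR-independent.

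For qPCR, lyse directly in the well and use a low-input RNA kit, pooling wells if yields are poor. If tiny domes prove erratic, try suspension in 5 to 10% Matrigel in low-attachment plates. If you have an AHR reporter line, prescreening there is cheaper still, though it can miss ligands that need organoid metabolism.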